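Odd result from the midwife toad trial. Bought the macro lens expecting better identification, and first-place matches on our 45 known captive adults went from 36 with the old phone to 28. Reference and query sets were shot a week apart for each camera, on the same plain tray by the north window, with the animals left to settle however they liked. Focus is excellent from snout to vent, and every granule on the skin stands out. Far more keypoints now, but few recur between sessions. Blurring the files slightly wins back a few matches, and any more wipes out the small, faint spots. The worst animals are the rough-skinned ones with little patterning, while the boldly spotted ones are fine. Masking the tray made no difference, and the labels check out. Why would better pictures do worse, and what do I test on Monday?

My best bet is that the macro lens is resolving tiny shadows and highlights on the skin granules, so the first fix I'd test is shallow water, which suppresses both. Window light comes from one side, so these change whenever a toad faces a different way, and the unstable keypoints swamp the pigment. The phone probably smoothed them away. That fits rough, plain animals failing, and blur can't cure it because granules and faint spots are similar sizes.

On Monday, take about six of the worst animals and two good ones.

1. Photograph each by the window twice without moving anything, then turn the tray 180 degrees and reshoot. Rotate the files to the same orientation and count the matching keypoints. A collapse only after turning implicates lighting direction.
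2. Repeat with each toad rinsed and just submerged in clean, still, amphibian-safe water, without direct light or flash. Have a helper gently draw the hind legs back by the ankles, without fully straightening them, to expose the markings consistently. If turned pairs now match, you have your fix. It may not suit these terrestrial toads, so keep dips to seconds, stop if they struggle and skip males carrying eggs.
3. Compare out of water, with the window blocked and a diffusing dome or white tent lit evenly all round. If bright pinpoints remain, blot gently and try crossed polarisers on the lamps and lens, with the film on the animal's side of any diffuser.
4. Release and reposition each toad in the better setup and reshoot. If matching fails only now, posture is responsible, so standardise the pose more closely or, failing that, crop to the trunk.

If even the untouched pairs match poorly, check for noise or a keypoint limit being filled by granules. Use base ISO and raise the limit.

Your existing files may be partly recoverable. Try a colour channel or channel ratio that favours spots over shading, and compare it with downsampling to the phone's scale. Reddish warts, where present, may stand out well this way.

Confirm the winning setup on all 45, a week apart and all facing the same way, with the phone alongside, since same-day pairs flatter any method and a gap of eight animals is modest evidence. If the macro still doesn't win, use the phone and check the top five candidates by eye.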